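A fly geneticist would naturally assume that sibling larvae are interchangeable. Yet patches of slow-growing cells occupy less of the developing wing in males than in females, for unknown reasons. Unsexed samples therefore scatter widely, and a chance excess of females can look like a successful treatment.

A surgeon imaging a young minipig's brain may likewise trust the skull opening to show the same place each time. As the skull remodels, labelled sites can end up under bone and seem to have faded. Mapping them against blood vessels resolves the confusion. In both fields, an unnoticed change in what is sampled gets blamed on something else.

**Exercise.**

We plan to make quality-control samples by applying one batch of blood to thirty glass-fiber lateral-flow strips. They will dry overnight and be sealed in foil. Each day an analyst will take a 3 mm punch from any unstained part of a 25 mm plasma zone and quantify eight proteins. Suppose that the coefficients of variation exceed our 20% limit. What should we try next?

**Solution.** Start with the freedom to choose a different spot each day. Punch position is the unrecorded category, like larval sex, and the red-cell edge is the landmark, like the vessels. Days with punches near that edge will read high, and a sound assay could be judged unstable.

This direction is an observed property of the strips, with no known cause. The first 5 mm can yield nearly twice the protein per area of the remainder. Unlike sex, position is continuous, and recovery keeps falling gently farther out, so merely avoiding the edge is insufficient.

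Check the profile on your device, discard the first 5 mm, and replace the punch with one piece running from 5 to 20 mm. If proteins still shift together, multiply each response by mean total protein divided by that strip's total protein. Then reassess each target against the 20% limit.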